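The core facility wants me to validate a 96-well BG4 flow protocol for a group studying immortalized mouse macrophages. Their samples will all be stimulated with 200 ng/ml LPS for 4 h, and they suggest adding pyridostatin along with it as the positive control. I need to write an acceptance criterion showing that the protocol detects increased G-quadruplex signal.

Normally I'd validate under the users' exact conditions, but here that could make me reject a sound protocol. At least one line of this kind loses essentially the entire pyridostatin shift when LPS goes in simultaneously. Microscopy shows the same loss, so adjusting the cytometer wouldn't help. Stimulating first prevents the shift too. Cytokines still fall with simultaneous treatment, so their ELISA can't tell me which wells ought to stain brightly.

My positive control should therefore be resting cells given 25 µM pyridostatin for 4 h, against matched vehicle. I'll run LPS alone and the combination beside them on three independent days, with a fixable viability dye. I won't chase a missing shift with more ligand, since higher doses are toxic to that line with this much LPS.

No shift in resting cells sends me back to the stock, dose and staining. A shift only in resting cells means the protocol works, and I'll report the flat combination without claiming a cytokine mechanism. My acceptance criterion will be a reproducible increase over vehicle without LPS.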